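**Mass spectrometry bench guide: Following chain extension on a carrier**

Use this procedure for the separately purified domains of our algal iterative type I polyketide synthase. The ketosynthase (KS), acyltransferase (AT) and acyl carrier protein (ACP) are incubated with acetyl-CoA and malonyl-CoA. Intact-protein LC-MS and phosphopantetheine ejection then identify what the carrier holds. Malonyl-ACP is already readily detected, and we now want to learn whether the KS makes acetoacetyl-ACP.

This ACP normally works tethered to its partners. Once detached, it may load well yet give no product with an active KS, a false negative that changing the detector does not cure.

1. **Run *E. coli* holo-ACP in parallel from the outset.** This free-standing carrier can work where new boundaries and conditions fail. Support comes from a single bird synthase, so let the comparison decide for ours.
2. **Match holo concentrations by mass spectrometry and protein assay.** Apo protein would skew the comparison.
3. **Confirm acetyl-KS and both malonyl-ACPs.** Condensation needs both partners charged. Preload apo carriers using Sfp and acyl-CoAs if necessary.
4. **Incubate for three hours at room temperature.** Start with 100 µM carrier, 5 µM of each enzyme and 50 µM of each acyl-CoA at pH 7.5.
5. **Look for acetoacetyl ejection ions.** Include no-KS and catalytic cysteine-to-alanine controls to exclude background. Product on the bacterial carrier alone implicates the excised ACP.
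6. **If both fail, try the intact synthase.** The KS fragment may be responsible, so inactivity remains unproven.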